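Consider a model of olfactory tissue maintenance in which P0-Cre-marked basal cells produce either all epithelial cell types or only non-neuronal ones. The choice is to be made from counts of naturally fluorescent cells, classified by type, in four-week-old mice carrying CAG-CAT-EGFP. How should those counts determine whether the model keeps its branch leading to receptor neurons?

Add ROSA26-lacZ, co-stained for OMP and tyramide-amplified β-galactosidase, before removing that branch. Counting a cell requires successive events, so:

Labelled fraction = Cre-history fraction × P(recombined, given Cre) × P(expressed, given recombined) × P(detected, given expressed).

Any factor can produce zero. Here, native GFP misses neurons that lacZ reveals, though which step fails is unsettled. Laboratories disagree, so compare both reporters yourself against Cre-negative controls.

Early ubiquitous Cre tests the last two factors. Late or inducible drivers also need stage-matched recombination validation and the ROSA26 comparison. If either reporter labels neurons, retain the branch as a candidate.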